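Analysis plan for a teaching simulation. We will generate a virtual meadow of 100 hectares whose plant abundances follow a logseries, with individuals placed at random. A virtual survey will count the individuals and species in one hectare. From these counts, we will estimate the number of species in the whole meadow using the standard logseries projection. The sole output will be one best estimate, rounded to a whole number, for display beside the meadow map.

We will use the standard projection unchanged. Trouble arises when Fisher's variance supplies an error bar for such a total, because at 1% sampling of a rich community the real standard error is about three to five times larger. Our display needs only the point estimate, which involves no variance and is sound for a community built to be logseries.

From s species and n individuals, we will solve s = α ln(1 + n/α), calculate S = α ln(1 + 100n/α) and display the rounded value.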